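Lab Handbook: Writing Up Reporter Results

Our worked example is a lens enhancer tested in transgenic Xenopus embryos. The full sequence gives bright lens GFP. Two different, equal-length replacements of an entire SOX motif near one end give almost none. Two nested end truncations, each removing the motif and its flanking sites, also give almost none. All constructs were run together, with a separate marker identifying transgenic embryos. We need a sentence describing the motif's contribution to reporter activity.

1. Check whether removing the region agrees with substituting the site. Substitutions can overstate necessity when they silence an enhancer that tolerates losing the whole neighborhood, either because local damage disables the rest or because deletion also removes a repressor. Here both truncations lose expression, so the ordinary interpretation applies.

2. Proceed with the existing constructs. Inversions with and without the mutation, and mutations in neighboring sites, serve to explain a disagreement. These results agree.

3. Tabulate GFP-positive embryos out of all marker-positive embryos, with pattern and brightness by tissue. This separates enhancer failure from failed transgenesis.

4. Show both replacements, because their agreement makes an accidentally introduced binding site unlikely. Give the truncation endpoints too, because those cuts remove additional sites.

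5. Write, "Substitution and truncation both support an activating input through the SOX motif in the lens reporter." This answers the question at the level tested. A claim about long-range action in the genome would require editing the native enhancer.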